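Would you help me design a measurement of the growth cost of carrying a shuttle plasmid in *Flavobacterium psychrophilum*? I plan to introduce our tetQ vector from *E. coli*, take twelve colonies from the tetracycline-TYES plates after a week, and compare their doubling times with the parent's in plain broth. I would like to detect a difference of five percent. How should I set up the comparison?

First make sure your twelve clones carry the plasmid. Week-old tetracycline-TYES plates can hold hundreds of *F. psychrophilum* colonies even when the donor had nothing to transfer, so you could end up measuring the "cost" in cells without a vector.

Put a gentamicin marker in place of tetQ and select on 10 µg/mL gentamicin. That largely prevents background and produces genuine transconjugants in about 3–4 days. Include a plasmid-free mating, which should give nothing. Then run replicate growth curves against the parent, using only clones confirmed by plasmid extraction.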